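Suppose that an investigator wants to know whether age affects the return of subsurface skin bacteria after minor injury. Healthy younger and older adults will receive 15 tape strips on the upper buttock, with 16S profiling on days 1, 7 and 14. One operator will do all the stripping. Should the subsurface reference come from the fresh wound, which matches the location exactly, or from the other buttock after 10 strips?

Both options uncover a sample by peeling away what lies above it. This works only while some of the target remains. Past that point, trace contamination dominates the measurement, however well the location is matched.

In skin, the target is concentrated in the outer layers, so the wound floor may be nearly empty. Distances measured from it would overstate how far each volunteer is from recovery. If the tape cleared one age group's skin more thoroughly, the artefact could even pass for an effect of ageing.

Where the bacteria run out has to be measured. On healthy upper buttock, about 10 strips generally leave a community that can be sequenced, while about 15 can leave no detectable bacterial DNA. The second option is therefore preferable. Because laboratories have had mixed results, the investigator should first measure 16S load at 0, 5, 10 and 15 strips in both age groups, and adopt the deepest level reliably above blanks in both.

Each volunteer then needs separate baseline patches on one buttock, provisionally at 0, 5 and 10 strips, each swabbed once on day 0. The other buttock receives three 15-strip wounds, each left unswabbed until its own follow-up day.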